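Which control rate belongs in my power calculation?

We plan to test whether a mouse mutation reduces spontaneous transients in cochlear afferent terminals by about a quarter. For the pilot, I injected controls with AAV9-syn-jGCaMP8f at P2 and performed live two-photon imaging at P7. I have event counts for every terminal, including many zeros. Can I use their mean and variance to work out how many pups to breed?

A terminal's event count depends on its brightness as well as its activity. Your labelling may yield only around a tenth of the transgenic rate, apparently because low expression conceals small transients. More pups will not remove that bias. Cross the mutation onto Snap25-GCaMP6s, repeat the control pilot, and calculate sample size from the mean and variance across those animals. Keep virus for stark contrasts, such as complete silencing in identically injected groups. Evidence for the mechanism is limited, so check whether your zeros cluster among the dimmest, noisiest terminals.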